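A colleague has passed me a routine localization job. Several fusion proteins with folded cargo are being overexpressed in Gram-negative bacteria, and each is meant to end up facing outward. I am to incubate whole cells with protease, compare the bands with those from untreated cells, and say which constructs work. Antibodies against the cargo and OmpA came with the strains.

I need one more antibody, against a soluble periplasmic protein such as SurA. Troublesome fusions can make cells leaky enough to lose about half their internal fusion while OmpA barely moves, so a fading band could fool me. Within each expressing culture, I will compare the fraction of fusion surviving digestion with the fraction of SurA surviving. Similar fractions mean that I have not shown display. I will credit only fusion loss clearly beyond SurA loss, and confirm it by staining unpermeabilized cells alongside displayed and periplasmic controls.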